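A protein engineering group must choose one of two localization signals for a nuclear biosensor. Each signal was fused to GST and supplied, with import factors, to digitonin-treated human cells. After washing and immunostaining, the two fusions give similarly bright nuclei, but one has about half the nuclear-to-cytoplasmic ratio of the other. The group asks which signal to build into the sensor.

A quick ranking could reject a good signal merely because its fusion is stickier. Let N be nuclear intensity, C the baseline cytoplasmic intensity and S cargo stuck to cytoplasmic remnants. You measure N/(C + S), so S = C halves the ratio. Because S survives washing, suppress it during transport: repeat with 0.01% Triton X-100, which can preserve import and slightly outperform 1% BSA. Support is only qualitative, so compare both against no blocker. Rank the signals once nuclei demonstrably exclude a cargo-sized dextran and anti-PARP antibody applied without further permeabilization.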